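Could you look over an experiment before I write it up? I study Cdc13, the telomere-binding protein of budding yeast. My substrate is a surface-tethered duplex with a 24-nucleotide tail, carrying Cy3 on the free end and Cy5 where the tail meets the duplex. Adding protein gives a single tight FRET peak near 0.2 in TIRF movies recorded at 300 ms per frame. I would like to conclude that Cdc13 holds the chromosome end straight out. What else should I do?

Your most useful next step is to move Cy5. The present pair reports only how far the tip is from the junction, so a tail that curls back to another part of the duplex could still read low.

Efficiency follows E = 1/[1 + (r/R0)^6], where r is dye separation and R0 is the Förster radius. With R0 near 5.4 nm, just 2 nm separates 0.4 from 0.9. Shifting a dye four or five base pairs carries it about 1.5 nm along the helix and almost to the opposite face, which can turn a slight flicker into a clear spike.

1. Leave Cy3 at the tip. Prepare three substrates, with Cy5 at the junction, about four base pairs inside, and about eight inside. Run them under identical conditions, since the deepest need not be best.
2. Record bare DNA and the Cdc13-bound baseline for each, because every placement has its own expected values.
3. Shorten your frames to 100 ms or less and read hundreds of individual traces. Subsecond events in a minority of molecules barely affect a histogram.
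4. Report the fraction of dynamic traces for each substrate and compare their FRET distributions. Take kinetics from the placement with the widest reproducible range. The one reaching the highest FRET roughly marks the closest approach.
5. Confirm that spikes belong to the bound complex. They should persist after washout and be independent of protein concentration, and binding should resist competitor DNA. Values above those of any folded bare DNA argue against simple refolding. Labeled Cdc13 offers a further check.

This approach rests on one protein–DNA system in vitro, so Cdc13 may really keep the tail extended. Dye orientation and environment also make distances approximate. For now, write that you detected no close tip-to-junction approach at 300 ms resolution and that looping elsewhere remains possible.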